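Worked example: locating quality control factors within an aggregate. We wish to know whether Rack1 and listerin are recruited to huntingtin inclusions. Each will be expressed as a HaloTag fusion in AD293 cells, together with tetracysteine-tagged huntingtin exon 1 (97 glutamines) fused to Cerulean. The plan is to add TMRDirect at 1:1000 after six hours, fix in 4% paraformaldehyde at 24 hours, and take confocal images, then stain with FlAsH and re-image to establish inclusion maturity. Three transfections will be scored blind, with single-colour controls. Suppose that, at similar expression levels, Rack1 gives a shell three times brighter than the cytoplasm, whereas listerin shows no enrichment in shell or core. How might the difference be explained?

The likeliest explanation is that Rack1 is selectively recruited to the inclusion surface, while listerin is not detectably concentrated there under these conditions.

Could the HaloTag, its dye or overexpression drive any fusion protein onto an inclusion? If so, listerin should form a shell too, since it carries the same tag and dye, is expressed at a similar level and undergoes the same fixation. It does not, so the difference lies with the proteins themselves. Single-colour controls also check for bleed-through from the bright inclusion.

Their functions suggest a reason. Rack1 is a component of the 40S ribosomal subunit and participates in the early response to stalled translation. It could arrive with ribosomes whose nascent huntingtin chains engage the aggregate, or through its own scaffolding interactions. Listerin acts later, ubiquitinating nascent chains on 60S subunits after splitting, so it need not accumulate alongside Rack1. A shell fits binding to the accessible surface of a densely packed core.

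The images thus support selective recruitment of Rack1, with ribosome association as a plausible mechanism.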